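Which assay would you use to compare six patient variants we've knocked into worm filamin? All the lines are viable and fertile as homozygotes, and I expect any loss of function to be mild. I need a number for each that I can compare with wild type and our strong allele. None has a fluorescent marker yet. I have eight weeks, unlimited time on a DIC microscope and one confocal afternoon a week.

I'd film ovulations by DIC and measure spermathecal dwell time, from the distal neck closing behind the oocyte to the spermatheca-uterine valve opening. It needs no marker and can reveal delays too mild to reduce fertility.

- Use young adults grown at 20°C and record the first ovulation, one per worm, so earlier damage doesn't confound it.
- Immobilize with polystyrene beads on 5 to 10% agarose pads, and record one frame every second or two for about 30 minutes at a steady temperature.
- Aim for 20 worms per genotype across at least three days, with wild type in every session, and score blind.
- Report median dwell time relative to wild type, with confidence intervals, plus the fraction of failed or abnormal transits. Count embryos that never exit as failures, and keep their dwell times as censored observations if the valve never opens. The strong allele may only give you a lower bound.

Pilot wild type and the strong allele in week one to check variability, then allow five weeks for roughly 160 movies. Counting occupied spermathecae in worms straight off the plate is quicker, but can miss defects that appear under immobilization, possibly because crawling helps expel embryos, so film all six lines.

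Alongside this, measure length-to-width ratios of embryos from about 15 mothers per line. This quickly picks up squeezing or pinching and is your best fallback if timing proves noisy. Brood counts are easy but less specific. Use the confocal afternoons for phalloidin staining of dissected gonads, which may reveal disorganized actin even where transit is normal, without any crosses.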